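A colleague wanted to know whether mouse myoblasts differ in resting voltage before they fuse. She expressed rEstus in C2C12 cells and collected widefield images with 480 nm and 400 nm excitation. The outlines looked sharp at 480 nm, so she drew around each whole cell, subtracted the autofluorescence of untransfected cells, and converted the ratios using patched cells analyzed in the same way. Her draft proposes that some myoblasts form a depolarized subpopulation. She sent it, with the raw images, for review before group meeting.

Taken as it stands, this analysis could label cells as depolarized when they merely hold more sensor inside. Compartments that barely show at 480 nm can be bright at 400 nm, probably because they are acidic. They do not follow surface voltage, and a 10 to 20% excess in F400 can shift an estimate positive by around 10 to 15 mV. Her untransfected cells lack sensor and cannot correct this. Her calibration accounts only for the average excess.

The essential repair is to measure the plasma membrane alone.

1. Leave out frames from about the first second of illumination, when the sensor is still photoswitching.
2. On each 480 nm image, trace a strip just as wide as the visible outline.
3. View that strip at 400 nm, and cut out sections that touch internal spots or lack clear membrane labeling.
4. Average the surviving pixels in both channels and calculate R = (F480 − background480)/(F400 − background400). The faint 400 nm signal needs an especially accurate background.
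5. Redo the patched cells by this rule, confirming that the optics and buffered bath pH matched. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Individual cells' curves should almost overlap.
6. Obtain voltages from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], treating values near the flat ends as unreliable.
7. Repeat with several strip widths, choosing a thinner one if reaching inward reduces R.
8. Image a dish given 1 µM gramicidin. Its cells should bunch around 0 mV, and any far above that need another look at 400 nm.

This advice rests on qualitative observations in HEK293T cells, so she should compare her two channels to see how much internal signal myoblasts carry. If the depolarized group survives the reanalysis, her proposal will be much more convincing.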